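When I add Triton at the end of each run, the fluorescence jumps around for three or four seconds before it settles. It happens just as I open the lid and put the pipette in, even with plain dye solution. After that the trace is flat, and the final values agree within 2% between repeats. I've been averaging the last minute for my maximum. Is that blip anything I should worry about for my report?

No, that blip is nothing to worry about. It coincides with opening the lid and happens with plain dye, so it is almost certainly room light reaching the detector and the pipette disturbing the beam.

Averaging the flat final minute is a sound way to get your maximum, and agreement within 2% is good. For the report, you could write, "Maximum fluorescence was taken as the mean over the final 60 seconds, after Triton addition and stabilisation of the signal." If you show a trace, leave the blip in and label it as the Triton addition.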